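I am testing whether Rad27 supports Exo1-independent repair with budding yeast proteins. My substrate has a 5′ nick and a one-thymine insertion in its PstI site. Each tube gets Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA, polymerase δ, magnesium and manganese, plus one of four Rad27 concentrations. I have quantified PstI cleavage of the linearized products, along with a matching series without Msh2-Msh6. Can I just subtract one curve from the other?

No, because that second curve can mislead you in both directions.

First, it misses cleavage that needs no synthesis. Mlh1-Pms1 sometimes nicks the insertion-bearing strand close to the extra thymine, and PstI efficiently nicks the strand opposite, breaking unrepaired DNA. Without Msh2-Msh6 to recruit the endonuclease, this background should disappear.

Second, Msh2-Msh6 can suppress polymerase δ strand displacement by binding PCNA. Leaving it out permits extra site restoration, and at high Rad27 your supposed background could even exceed the complete reaction.

Repeat each Rad27 concentration with three tubes: the complete mixture, one missing only polymerase, and one with Msh2-Msh6(F337A) replacing wild type. Score each as 100 × fragments / (fragments + full-length linear DNA). The first minus the second gives an approximate measure of synthesis-dependent repair, which you should plot beside both raw curves. The third tests mispair dependence. F337A is defective in mispair binding yet still suppresses displacement, so recognition-driven repair should be lost.

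Finally, try endonuclease-dead Mlh1-Pms1 in one polymerase-free tube. Any cleavage caused by its nicking should go away.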